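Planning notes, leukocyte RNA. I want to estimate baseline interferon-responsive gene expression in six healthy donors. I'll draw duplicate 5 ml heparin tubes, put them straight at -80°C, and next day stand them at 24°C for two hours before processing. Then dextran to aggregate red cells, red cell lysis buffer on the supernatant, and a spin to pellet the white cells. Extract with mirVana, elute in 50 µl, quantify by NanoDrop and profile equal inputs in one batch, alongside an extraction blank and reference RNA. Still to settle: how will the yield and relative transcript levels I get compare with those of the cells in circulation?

Dextran sedimentation, selective red cell lysis and pelleting all depend on intact white cells. Freezing blood without cryoprotectant ruptures the red cells and many leukocytes, especially granulocytes. On thawing, their RNA meets plasma and granule ribonucleases, and heparin will not adequately protect it. Two hours at 24°C is ample for extensive degradation, and the released RNA will be discarded with the supernatant before the mirVana lysis buffer can stabilise anything.

I should therefore expect a small fraction of the fresh yield, badly fragmented. Relative levels will be distorted too, because cell types and transcripts survive unequally, so the profile will not represent baseline interferon-responsive expression in circulation. Equal inputs cannot correct that. NanoDrop counts fragments as RNA, duplicates will share the damage, and the blank and reference RNA never go through the thaw.

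I will change the collection. I can draw into PAXgene or Tempus tubes and use the matching extraction, or isolate leukocytes promptly from fresh EDTA blood and lyse them before freezing. Either way, I will check RNA integrity before profiling.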